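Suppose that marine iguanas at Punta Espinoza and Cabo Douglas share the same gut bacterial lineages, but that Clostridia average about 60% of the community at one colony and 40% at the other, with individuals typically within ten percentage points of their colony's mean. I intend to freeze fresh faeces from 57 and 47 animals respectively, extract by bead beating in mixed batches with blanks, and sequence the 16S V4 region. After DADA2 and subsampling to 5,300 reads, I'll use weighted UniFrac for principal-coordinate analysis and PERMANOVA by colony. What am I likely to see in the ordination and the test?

Weighted UniFrac measures differences in relative abundance along the branches of a phylogenetic tree, so colonies can differ clearly while sharing every lineage. Moving 20% of the community between Clostridia and other groups shifts substantial weight across deep branches. At 5,300 reads, sampling error on a proportion near one half is about 0.7 percentage points, far below that difference.

PERMANOVA can respond to unequal dispersion, particularly when the smaller group is the more variable. For that to explain a positive result here, the spreads would need to differ markedly and the shift in means would need to be weak. Instead, 57 and 47 animals are nearly balanced, the stated spreads are similar, and the means lie about twice the typical individual range of deviation apart. A dispersion test can accompany the analysis, but dispersion should not drive it.

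Extraction and primer biases could move the observed percentages away from 60 and 40. With bead beating and mixed batches, they should act similarly on both colonies and are very unlikely to erase the contrast.

The ordination should show two clouds displaced along the first axis, probably with some overlap, and position on that axis should track Clostridia abundance. PERMANOVA should be clearly significant, probably at the minimum p of 0.001 with 999 permutations. Colony might explain roughly 20 to 50% of the variation, depending on how much other lineages vary among individuals. This would reflect a real difference in average composition.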